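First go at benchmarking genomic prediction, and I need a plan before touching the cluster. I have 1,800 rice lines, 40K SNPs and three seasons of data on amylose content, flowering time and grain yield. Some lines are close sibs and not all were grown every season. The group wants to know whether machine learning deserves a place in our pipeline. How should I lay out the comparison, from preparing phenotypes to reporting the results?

Make GBLUP the baseline, and agree beforehand what would justify replacing it, such as a consistent gain of 0.03 to 0.05 in predictive correlation.

- Prepare phenotypes by fitting season and trial design effects, with line fixed, to get adjusted means (BLUEs). Check that shared lines connect the seasons, weight means by their precision, and estimate heritability.
- Filter SNPs at about 90% call rate and 1 to 5% minor allele frequency, impute, and check for duplicates and subpopulations.
- Compare GBLUP, BayesB, a Gaussian kernel model, random forest and gradient boosting. Include GBLUP with Waxy and known flowering gene markers as fixed effects, since major genes can explain an apparent machine learning advantage. Skip deep learning at this size.
- Use five folds repeated five times, identical across models, keeping sib families together. Add random folds if you will routinely predict sibs of tested lines, and predict season three from the first two, scoring new lines separately.
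- Tune within training folds only, with about 30 to 50 configurations per machine learning method.
- Report correlations per trait, overall and within subpopulations, alongside bias, top 10% overlap and runtime. Give differences from GBLUP with intervals from bootstrapping families.

Decide trait by trait. A forest can concentrate on a few large loci, even purely additive ones, so its best chance is amylose and perhaps flowering time, while GBLUP should be hard to beat for yield. A polygenic background may erase that edge, so let your folds settle it.

Time one trait and one fold before submitting everything, and save every held-out prediction so that new summaries need no refitting. If the methods tie, keep GBLUP.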